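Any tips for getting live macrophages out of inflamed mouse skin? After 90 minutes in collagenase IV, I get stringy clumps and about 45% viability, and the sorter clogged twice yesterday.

The strings are almost certainly DNA from dead cells, so add DNase I at 100 µg/ml and shorten the digest. Mince finely and shake at 37 °C for 45 minutes in about 1 mg/ml collagenase IV, without EDTA, which inhibits both enzymes.

Stop with cold PBS containing 2% FBS and 2 mM EDTA, strain at 70 µm, and spin at 300 g. Keep cells on ice in polypropylene, add Fc block and a viability dye, and refilter at 40 µm just before sorting through a 100 µm nozzle.

Compare 30, 45 and 60 minutes on one split sample, judging by live macrophage yield. If that stays poor, try Liberase TL at 0.25 mg/ml. If clogs persist, enrich with CD45 beads first.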